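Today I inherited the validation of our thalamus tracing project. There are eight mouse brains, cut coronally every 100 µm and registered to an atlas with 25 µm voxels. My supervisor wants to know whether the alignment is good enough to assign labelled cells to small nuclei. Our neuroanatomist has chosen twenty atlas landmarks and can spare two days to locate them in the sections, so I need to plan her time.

If she spends both days on real brains, I'll only get her error and the algorithm's mixed together. Choosing a neighbouring section already costs 100 µm, and she might choose it on every repeat. I could end up rejecting a good alignment.

So part of her time goes to a synthetic brain. I'll slice the atlas obliquely every 100 µm, jitter the slices by up to 2.5° and 10 pixels to start with, borrow warps from our registrations, and change the contrast. The saved transforms give the true mapping G, and our untouched pipeline gives T. She gets the unregistered slices and no hints about sections.

For each landmark a, with true position s and her click h, I'll compute |G(h) − a| for her, |T(s) − G(s)| for the algorithm and |T(h) − a| for both, multiplying voxel distances by 25 µm. My supervisor will see all three distributions alongside each real brain's combined error. If the real values resemble hers, we probably can't resolve anything finer. I'll flag the algorithm's figure as optimistic, since real brains tear and differ from the atlas.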